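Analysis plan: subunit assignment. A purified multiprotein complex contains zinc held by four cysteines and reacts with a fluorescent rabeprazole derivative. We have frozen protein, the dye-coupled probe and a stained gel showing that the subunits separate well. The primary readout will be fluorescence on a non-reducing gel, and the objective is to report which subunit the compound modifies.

Each fluorescent band arises from initial conjugation followed by any disulfide exchange. Free thiols, including ligands released as the modified site loses zinc, can remove the probe or pass it to a neighbour. Blocking them afterwards cannot reverse this, so N-ethylmaleimide (NEM) will be present throughout labelling. Zinc-bound cysteines largely escape NEM but still capture the probe.

We will mix 10 µL of 0.2 mg/mL protein with 10 µL of fresh 40 mM NEM at pH 7.5, without reductants or chelators. After 10 minutes at room temperature, we will add 10 µL of 3 µM probe, wait 2.5 minutes and immediately add non-reducing sample buffer.

Because supporting evidence is limited and qualitative, we will compare 0, 1, 10 and 50 mM NEM. The target will be assigned at the lowest concentration giving a sharp, selective band. That band must be absent with the non-activatable thioether probe and after reduction. NEM lanes will not count as negative controls. We will not estimate occupancy, since excess NEM destroys some zinc sites.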